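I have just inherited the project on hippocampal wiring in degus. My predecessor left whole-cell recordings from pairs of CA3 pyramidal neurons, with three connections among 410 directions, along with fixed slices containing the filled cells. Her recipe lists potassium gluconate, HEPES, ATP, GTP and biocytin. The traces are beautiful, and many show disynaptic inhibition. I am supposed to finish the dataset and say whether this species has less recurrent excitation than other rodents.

My first instinct is to add more pairs, but that would only repeat any bias. Her pipettes spilled ATP and GTP on the way in, which may have suppressed excitatory connections before she recorded anything. Neither beautiful traces nor intact inhibition rules that out. In rat CA3 the shortfall can be severalfold, though the evidence is slim and I cannot assume that degus behave alike.

So I need fresh, interleaved slices, some with her recipe and some with both nucleotides omitted, matched for age, temperature, subregion and spacing. I will budget about 500 directions each, enough to tell 1% from 4%. I will keep pressure low, avoid repeated approaches and watch for rundown. Then I will compute connections per direction and the ratio between solutions, resampling by animal for intervals. A clear rise without nucleotides would implicate our method.

Meanwhile I can trace her fills. Frequent contacts between silent partners would argue against severed axons. Voltage imaging would provide an independent check, if we can express an indicator. For now, I have a 0.7% detection rate with this solution and no species difference to claim.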